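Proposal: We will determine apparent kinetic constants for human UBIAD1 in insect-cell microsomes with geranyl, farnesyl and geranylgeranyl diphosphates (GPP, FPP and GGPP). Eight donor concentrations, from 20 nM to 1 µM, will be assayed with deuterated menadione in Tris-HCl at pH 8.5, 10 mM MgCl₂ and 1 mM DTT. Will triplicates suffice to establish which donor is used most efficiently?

Review: Before counting replicates, notice that all three curves rest on a single level of a conventional additive. When substrates respond differently to an additive, it biases their comparison, and repetition merely narrows the error bars around that bias.

Your magnesium is likely to lower the GGPP rates while lifting the others. The lowest MK-4 points may become hard to quantify, and you could report a precise preference that holds only in this buffer.

At around 100 nM donor, microsomal UBIAD1 can yield most MK-4 without added Mg²⁺, even though GPP and FPP turnover climbs up to 30 mM. This is not consistent across labs and may not extend to your highest concentrations.

Reserve the first instrument session for titrating each donor with 0, 0.1, 1, 10 and 30 mM MgCl₂, at both 100 nM and 1 µM. Confirm this preparation's pH optimum as well. Then estimate replicate numbers from the scatter under the chosen conditions, budgeting for curves in a common buffer and at each donor's best magnesium level.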